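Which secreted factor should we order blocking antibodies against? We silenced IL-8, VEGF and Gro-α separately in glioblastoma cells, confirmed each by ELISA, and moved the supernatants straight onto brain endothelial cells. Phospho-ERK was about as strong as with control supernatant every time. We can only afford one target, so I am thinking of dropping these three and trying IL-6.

Dropping them now could discard a real contributor. Undiluted tumour medium may saturate ERK through leftover ligand and redundant factors, hiding even good knockdowns. Test control medium neat and at 1:5, 1:20, 1:50 and 1:100, continuing until the 5-minute signal falls. Fix a dilution just below the plateau and well above baseline, then compare all media at that dilution in serum-free medium. For IL-8, 1:20 is a starting guess that your curve must confirm. Choose your antibody from that comparison, remembering that it shows contribution only at the dose tested.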